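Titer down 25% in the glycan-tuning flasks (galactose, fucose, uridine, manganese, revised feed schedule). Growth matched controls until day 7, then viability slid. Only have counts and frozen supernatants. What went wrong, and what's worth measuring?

My best bet is the revised feed schedule, with glucose or an amino acid running out near peak density. This is especially likely if galactose or fucose replaced some glucose, since CHO cells use them poorly for energy. Restore the original schedule and keep glucose above 2 g/L.

Next is overfeeding, with feed and sugars pushing up osmolality, lactate or ammonium, which calls for smaller, more frequent additions. Third is cumulative uridine or manganese toxicity, so check the stock calculations and reduce the doses. Fucose is an unlikely culprit at a few millimolar, but can cost titer above about a third of the fed sugar.

Measure glucose, lactate, ammonium, osmolality and titer in both arms from day 5 onward, mixing thawed samples well. Glucose below about 1 g/L suggests starvation, although samples taken after feeding can hide it. Osmolality above roughly 400 to 450 mOsm/kg, and clearly above controls, suggests overfeeding. Trust changes that precede the viability drop, and request amino acid analysis if nothing stands out.

Also plot titer against integrated viable cell density. Matching slopes mean that lost cells explain the shortfall, while a shallower slope means each cell also made less.

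For the repeat, run duplicates of control, new schedule only, supplements only and both, starting around 10 mM galactose, 2 mM uridine and 1 µM manganese in total. Omit fucose unless you need lower afucosylation. If supplements alone still hurt, drop uridine first. If glycans barely move, retest the sugar as a partial glucose replacement, since boluses can look inactive. This varies between labs, so compare both ways.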